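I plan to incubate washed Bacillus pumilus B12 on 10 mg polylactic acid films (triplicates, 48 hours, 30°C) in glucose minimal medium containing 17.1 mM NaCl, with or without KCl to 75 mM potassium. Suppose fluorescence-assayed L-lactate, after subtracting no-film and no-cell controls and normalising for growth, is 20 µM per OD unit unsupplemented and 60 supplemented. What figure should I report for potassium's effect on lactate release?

Let's start at the film and follow the lactate. Hydrolysis gives monomer and oligomers, and the assay sees only free L-lactate, leaving oligomers and any D-lactate uncounted. That limits what we can say about total polymer breakdown, but free L-lactate is our stated endpoint. Lactate also arrives from glucose metabolism and spontaneous hydrolysis, and we remove those contributions with the no-film and no-cell controls, each at its matching KCl level.

Next, the lactate sits among living cells, which could take it up and oxidise it. To create the whole difference from equal release, unsupplemented cells would have to consume at least two thirds of it while supplemented cells consumed much less. They have the capacity, but glucose is the preferred substrate and should restrain lactate use while it lasts. Some loss is plausible, although nothing here points to such unequal loss. We should call the measurement net release, and a labelled lactate spike would quantify uptake if we needed the gross rate.

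Finally, we trace what else came in with the potassium. KCl adds chloride and up to roughly 150 mOsm. That is mild for a salt-tolerant Bacillus and unlikely to triple the signal by itself, though we would need a matched NaCl addition to claim specificity for potassium. Growth is already accounted for, so we divide 60 by 20.

We report a threefold increase in net L-lactate release per OD unit with KCl supplementation to 75 mM potassium at 48 hours. That is an extra 40 µM per OD unit, or 200% above the unsupplemented value.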